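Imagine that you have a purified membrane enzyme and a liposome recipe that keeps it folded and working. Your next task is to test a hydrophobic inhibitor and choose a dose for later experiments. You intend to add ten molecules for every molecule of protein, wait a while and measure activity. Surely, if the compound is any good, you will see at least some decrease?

You may not. You chose those lipids because the enzyme works in them, and that doesn't tell you how much inhibitor it will need there.

Take the transporter MsbA. In POPE/POPG at four to one, which resembles its own membrane, a tenfold excess of G907 lowers its ATPase activity. In DMPC/DMPA at nine to one, it is stable and active, but you need a 300-fold excess to inhibit it substantially. That's thirty times the compound, and not necessarily for the same degree of inhibition.

Why? G907's pocket is reached from the membrane, and, judging by protein-free bilayers, the compound gets into the second mixture less well. Perhaps that is the reason. The lipids might also restrict the pocket or weaken binding. Nor can we yet say that other proteins, compounds or lipids follow suit, so you have to ask your own system.

First, reconstitute the enzyme twice, once in your familiar recipe and once in a native-like mixture. This is the essential step, because with only one membrane you can't tell a weak compound from unfavourable lipids.

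Second, set up four conditions for each: solvent alone, and inhibitor at 10, 100 and 300 times the molar amount of protein.

Third, match the lipid-to-protein ratio, the temperature and the preincubation time. Otherwise, any of those could account for a difference.

Fourth, measure activity and divide each rate by the solvent-only rate in the same lipids.

Should something force you to keep a recipe that needs the highest dose, look for compound aggregation and bilayer disruption, since you can't assume that so much is harmless.

Now put the curves side by side. Two flat lines send you back to check your compound and assay. Two early drops mean that your recipe can stay. And if the native-like curve falls at a much lower dose, do your inhibitor work in those lipids.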